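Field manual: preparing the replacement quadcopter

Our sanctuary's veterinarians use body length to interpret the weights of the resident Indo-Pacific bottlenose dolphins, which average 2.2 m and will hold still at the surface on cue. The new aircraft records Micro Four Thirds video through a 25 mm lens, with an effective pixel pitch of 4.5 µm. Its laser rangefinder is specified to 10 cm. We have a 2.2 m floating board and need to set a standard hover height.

1. Use 45 m as the default. A 10 cm rangefinder can behave like a 30–40 cm one over water. That shifts lengths by about 2% at 16 m but under 1% at 45 m, a gain that outweighs the lost detail. Average accuracy should barely change.

2. Film the board in independent hovers at 16, 30, 40 and 50 m, because the default has little evidence behind it and aircraft differ.

3. Remove avoidable error by calibrating the lens, smoothing laser spikes and, if the rangefinder is fixed to the airframe, correcting for tilt.

4. Tabulate mean relative error and its standard deviation, CV, by height H to separate bias from scatter. Re-mark frames to find the pixel error k.

5. Fit CV² = (s/H)² + (kpH/(fL))² + c², with pitch p, focal length f and length L in metres. This separates actual height error s from height-independent variation c.

6. Adopt H = √(Lfs/(kp)) if permitted and tested. With k = 2, s = 0.35 m gives 46 m, whereas the datasheet would send you to 25 m.

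7. Confirm bias and spread on new dolphin flights, since anatomical landmarks are less distinct than board ends.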